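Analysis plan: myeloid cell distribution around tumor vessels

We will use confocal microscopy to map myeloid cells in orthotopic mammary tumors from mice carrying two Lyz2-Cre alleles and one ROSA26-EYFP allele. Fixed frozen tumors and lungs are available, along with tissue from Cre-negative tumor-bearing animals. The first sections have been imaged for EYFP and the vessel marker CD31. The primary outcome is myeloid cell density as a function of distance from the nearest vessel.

Counting EYFP-positive cells is the natural first choice, but it could miss four-fifths of tumor neutrophils and half of tumor monocytes, macrophages and CD11b+ dendritic cells. Even homozygous Cre does not guarantee the coverage seen in healthy spleen. We will therefore count cells by antibody staining, then calculate each population's EYFP-positive fraction using Cre-negative sections as background. Matched lung will serve as a control, where we expect better neutrophil labeling and nearly universal alveolar macrophage labeling. Because these expectations derive from one model and reporter, and findings elsewhere vary, our measured fractions will govern interpretation.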